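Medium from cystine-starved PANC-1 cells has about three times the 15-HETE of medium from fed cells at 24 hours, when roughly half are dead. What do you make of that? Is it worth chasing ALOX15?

I wouldn't commit to ALOX15 yet. Serum contains 15-HETE that live cells can consume, so the rise may just reflect fewer live cells. If it is real release, my best bet is nonenzymatic lipid peroxidation plus leakage from dying cells. Autoxidation also makes 15-HETE, and ALOX15 expression is low in most cancer lines. I'd check these in order:

1. Incubate both media without cells for 24 hours, with matched serum. Claim net release only if starved cultures exceed their cell-free medium as well as fed cultures.

2. Look at the other HETEs, if you have LC-MS data. A similar rise above cell-free medium in 5-, 8-, 9-, 11- and 12-HETE points to autoxidation, with 9-HETE a particularly useful marker. If this was an ELISA, confirm by LC-MS.

3. Check ALOX15 and ALOX15B in DepMap, then by qPCR in fed and starved cells with a positive control. Include PTGS2, because COX-2 also makes some 15-HETE and 11-HETE.

4. Sample fed and starved cells at about 8, 12, 16 and 24 hours alongside LDH release, each with and without 1 µM ferrostatin-1, in case it also lowers the baseline. A selective rise before death would be interesting, although suppression by ferrostatin won't identify the source. Add BHT at collection.

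5. Ask for chiral LC-MS, the most direct test. A strong excess of 15(S)-HETE supports an enzyme, whereas a racemic mixture indicates radical chemistry.

If there is net release, ALOX15 is expressed and the product is mostly S, knock it out and measure both 15-HETE and death. Don't rely on PD146176 or baicalein, which can protect by trapping radicals. If the released 15-HETE is racemic, treat it as a peroxidation marker and move on.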